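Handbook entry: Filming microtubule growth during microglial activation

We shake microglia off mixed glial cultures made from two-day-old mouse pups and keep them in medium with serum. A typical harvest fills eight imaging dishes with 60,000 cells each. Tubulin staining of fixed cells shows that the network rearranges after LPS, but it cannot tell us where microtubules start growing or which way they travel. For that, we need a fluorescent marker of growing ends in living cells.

Transduce with AAV-DJ and film two days later. Microglia's reputation for resisting AAV suggests using mRNA, or a specialized capsid and a wait of five to seven days. In these cultures, however, this standard capsid gives expression in one to two days.

1. Order single-stranded AAV-DJ (AAV2/DJ) with CBh driving a plus-tip-binding peptide fused to eGFP. Expression is fast enough without self-complementary packaging.
2. Seed on collagen IV-coated glass in DMEM with 10% FBS and 10 ng/mL CSF-1. Finish within four days of plating to stay within the established conditions.
3. Add 5 × 10^4 vector genomes per cell. Volume equals cell number times dose divided by titer, so 60,000 cells need 1.5 µL of a stock at 2 × 10^12 genomes/mL.
4. Image after two days, scheduling LPS around that session. Dim, even fluorescence suits comet tracking, so do not add virus merely for brightness.
5. Pilot each lot at one-third, one and three times the dose, because lots vary. Count fluorescent cells and keep the lowest dose giving discrete, trackable comets in five-minute movies.
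6. Compare Nos2, Ptgs2 and Il1b by qPCR in untreated and virus-only cells, with LPS as the positive control. Expect no detectable induction by virus, although this panel can miss interferon responses.
7. Confirm that transduced cells still respond. With 5 µg/mL LPS, growth should turn more outward within about an hour, and track numbers should peak near four hours.

The supporting evidence comes from one laboratory and results elsewhere are mixed, so complete the pilot before committing a harvest. Consider mRNA or specialized capsids if it fails, or for adult, human, serum-free, slice or in vivo work.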